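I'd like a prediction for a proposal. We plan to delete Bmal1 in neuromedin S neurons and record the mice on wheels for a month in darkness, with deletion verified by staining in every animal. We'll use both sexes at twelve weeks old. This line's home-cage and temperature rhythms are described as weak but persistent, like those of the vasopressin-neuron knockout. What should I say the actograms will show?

Reviewers will think first of incomplete deletion, which your staining covers.

I would look instead at the step from one kind of record to another. A damaged clock need not hold all its outputs together equally well, so persistence in one is a poor guarantee for the next, especially over several weeks.

Your expectation rests on movement and temperature, but your data will be running. If you predict a tidier version of the home-cage pattern, you will probably overestimate persistence. You might then read a loss as proof that neuromedin S neurons matter more than vasopressin neurons.

Predict early rhythms that gradually disappear. That can happen in your line, and the vasopressin knockout too can lose its wheel rhythm after 10–20 days in darkness despite usually keeping a home-cage one. The reason is unknown and findings vary among labs, so write it as a prediction to be tested. Add motion sensors, ideally with a group without wheels, and score equal early and late windows, including the final week. Compare the two cell types only within one assay, at the same time in darkness.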